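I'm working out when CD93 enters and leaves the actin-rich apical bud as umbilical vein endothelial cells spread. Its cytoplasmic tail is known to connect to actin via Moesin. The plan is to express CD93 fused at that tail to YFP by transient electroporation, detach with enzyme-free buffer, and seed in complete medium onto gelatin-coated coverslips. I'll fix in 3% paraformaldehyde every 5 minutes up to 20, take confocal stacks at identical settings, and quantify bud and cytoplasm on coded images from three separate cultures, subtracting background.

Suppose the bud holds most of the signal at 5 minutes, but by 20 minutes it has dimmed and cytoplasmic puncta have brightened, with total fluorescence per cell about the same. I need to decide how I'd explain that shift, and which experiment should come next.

My first question is whether anything besides movement could dim one pool and brighten another in 15 minutes. Making, exporting and maturing a YFP-tagged membrane protein takes roughly an hour or more, and with a lifetime of hours, turnover should replace only a few percent in this window. Endocytosis takes a minute or two, and motors moving at roughly a micron per second can cross the cell well within one sampling interval. Transport is easily fast enough, and the steady total fits it. Bleaching won't accumulate across time points, because each is a separate fixed coverslip.

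Could the bud simply be flattening? A rounded cell roughly 15 microns across can increase its footprint severalfold, diluting surface signal enough to dim the bud. But that alone wouldn't brighten discrete puncta. I'd compare integrated signal through the whole stack, so that vesicles settling into one focal plane don't count as a gain.

I also wonder about YFP on the tail. Moesin generally binds basic residues near the membrane, so a tag at the far end should leave that site available, although it could mask a C-terminal PDZ interaction. Together with overexpression, that might alter the timing, but it is unlikely to create the whole sequence from bud to vesicles. Low-expressing cells would be the most informative.

I'd therefore explain the shift as redistribution of existing CD93, most likely by endocytosis from the apical bud as spreading begins. Next I'd test that surface origin directly in untransfected cells: label CD93 in the cold with a fluorescent Fab against its extracellular domain, wash, warm and plate for the same time course, then strip or quench the remaining surface label. I'd expect protected puncta to accumulate by 20 minutes, overlap with EEA1 or Rab5, and diminish when endocytosis is inhibited. Co-staining Moesin and actin would show whether CD93 leaves before the bud disassembles.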